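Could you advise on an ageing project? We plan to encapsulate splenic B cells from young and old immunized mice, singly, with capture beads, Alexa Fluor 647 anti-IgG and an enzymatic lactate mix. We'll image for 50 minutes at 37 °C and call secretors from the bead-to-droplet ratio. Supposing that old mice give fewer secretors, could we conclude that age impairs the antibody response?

Your comparison assumes that the reporter survives equally well beside both kinds of cell, with a second assay running in the same space. But a living cell is chemically active, and together with one assay's reagents it can damage the other's reporter. If the groups differ in that activity, they will differ in how well they can be measured.

Here the vulnerable reporter is the antibody's dye. With lactate mix present, some mouse B cells extinguish it throughout their droplets, probably by oxidation. Expect anywhere from a tenth to over half to be affected. I can't say which age will fade more, but counting those cells as non-secretors would penalize that group, and the ratio can hide the loss.

So you couldn't yet blame age, because a fading droplet's IgG is unmeasurable. Run cells of each age with and without the mix, imaging every ten minutes. Before calculating secretion, express each occupied droplet's fall from its first whole-droplet intensity to its lowest later one as a percentage of the first. Flag losses above the median plus three standard deviations of occupied, kit-free droplets. Report the flagged fraction for each age, and don't enter those cells as zeros. Simply dropping them favours low lactate producers, so if many fade, compare the ages using the kit-free runs.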